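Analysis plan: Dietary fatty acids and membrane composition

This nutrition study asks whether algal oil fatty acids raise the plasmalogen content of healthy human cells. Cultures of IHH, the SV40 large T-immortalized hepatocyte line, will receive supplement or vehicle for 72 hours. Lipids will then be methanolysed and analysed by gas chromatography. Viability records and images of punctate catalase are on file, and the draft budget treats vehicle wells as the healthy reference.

The primary comparison will instead be made in control skin fibroblasts. IHH cells have no detectable PEX7 and cannot import proteins with peroxisomal targeting signal 2 (PTS2), leaving plasmalogen synthesis and phytanic acid α-oxidation markedly deficient. A failure to respond to the supplement could simply reflect that block. Neither catalase import, which uses PTS1, nor normal β-oxidation would reveal it.

The endpoints will be C16:0 and C18:0 dimethylacetal, each divided by its matching fatty acid methyl ester. We will compare supplemented and vehicle cultures within each cell type and also report the individual amounts, because supplementation can shift the denominators.

HepG2 plasmalogens vary between laboratories and can be very low. A HepG2 arm will therefore proceed only if our untreated stock is comparable to fibroblasts in the same assay.

IHH results will be reported separately as a deficiency model. Since only one stock has been characterized, we will stain ours for thiolase and catalase, with HepG2 as the import control. Diffuse thiolase with punctate catalase will support that classification.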